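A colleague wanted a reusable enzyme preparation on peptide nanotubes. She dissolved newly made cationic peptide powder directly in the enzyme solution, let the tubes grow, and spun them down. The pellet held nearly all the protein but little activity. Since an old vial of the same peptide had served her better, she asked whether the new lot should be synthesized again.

Change the order of addition before replacing the lot. Free peptide monomers can inhibit an enzyme that binds harmlessly to finished tubes. Stored powder can partly assemble, so her old vial may simply have supplied less monomer. She should assay the enzyme alone, with fresh peptide, and with isolated tubes, matching peptide concentrations. If only fresh peptide inhibits, she should grow tubes without enzyme for three days, pellet them by ultracentrifugation, discard the supernatant, and resuspend them in fresh buffer. Only then should she add enzyme, which can bind without being entrapped.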